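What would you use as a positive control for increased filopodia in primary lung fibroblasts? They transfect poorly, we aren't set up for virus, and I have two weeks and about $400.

I'd try bradykinin, which activates Cdc42 in fibroblasts, needs no transfection and usually costs under $100. Starve subconfluent cells overnight, add 100 ng/mL from a fresh stock, and fix at 2, 5 and 10 minutes in warm 4% PFA alongside vehicle controls. Primary cells vary, so include 1 µg/mL in the pilot, and watch a few live to check that the spikes extend rather than being left by a retracting edge.

Order CK-666 at the same time as a backup. Replating cells for an hour in 100 µM often shifts spreading from lamellipodia to filopodia-like protrusions. It works by inhibiting Arp2/3, so it suits validating your imaging and scoring rather than Cdc42 signaling. Both together should fit your budget, leaving week two to repeat the better condition.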